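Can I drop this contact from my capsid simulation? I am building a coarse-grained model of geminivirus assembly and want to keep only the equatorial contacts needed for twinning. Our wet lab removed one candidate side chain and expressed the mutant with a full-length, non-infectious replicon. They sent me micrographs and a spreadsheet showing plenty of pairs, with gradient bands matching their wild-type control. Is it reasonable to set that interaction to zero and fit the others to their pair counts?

Keep the contact until those pairs have been rescored. Given full-length DNA, a protein with no working geminate interface can still make abundant "doubles", meaning two separate isometric shells, probably sharing DNA. Their protein-to-DNA ratio gives a normal-looking band. You could therefore delete an essential interaction and fit the rest to the wrong structure.

Ask the lab to set criteria on the identically prepared wild type and classify the images blind. Only pairs with a straight seam across the full width count as geminates, G. Pairs with two rounded outlines are doubles, D, and lone shells are I. Ambiguous particles get their own column. Fit to G/(G + D + I), and inspect G/(G + D) too. Zero geminates among n particles gives a 95% upper limit of roughly 3/n.

If true geminates match the control's frequency, dropping the side-chain interaction is defensible. If only wild type makes them, retain it. The evidence for this behaviour in mutants is narrow and qualitative, so check your assignments by comparing class averages with a known geminate structure.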